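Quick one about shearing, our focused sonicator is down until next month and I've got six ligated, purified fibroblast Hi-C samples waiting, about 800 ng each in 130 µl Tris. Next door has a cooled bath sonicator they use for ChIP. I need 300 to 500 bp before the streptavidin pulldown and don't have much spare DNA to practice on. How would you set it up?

The bath will do fine. Calibrate it on ordinary genomic DNA at 800 ng in 130 µl of the same Tris, which is a reasonable stand-in for purified Hi-C DNA. Don't borrow the ChIP program, since chromatin shears differently.

Assuming it's a Bioruptor type, use the manufacturer's recommended tubes at 4 °C and fill empty holder positions with water blanks. The 0.5 or 0.65 ml tubes usually take 100 µl, so I'd split both practice and real samples into two 65 µl aliquots. Start with 30 seconds on and 30 to 90 seconds off, on low power if adjustable, and test separate tubes at 3, 6, 9 and 12 cycles. Chill them for ten minutes first and spin down every three cycles, because droplets on the walls escape shearing.

Run one real sample a couple of cycles short of the best setting and check 1 to 2 µl on a high sensitivity Bioanalyzer or TapeStation assay. Add cycles until it peaks near 400 bp, then treat the other five identically.

Expect a broader distribution than usual. A double-sided SPRI selection at roughly 0.55x and 0.8x will tighten it, but keep the discarded fractions until you've measured recovery. Oversized DNA can be sheared again. If the bath proves erratic, the samples will keep at minus 20 °C until next month.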